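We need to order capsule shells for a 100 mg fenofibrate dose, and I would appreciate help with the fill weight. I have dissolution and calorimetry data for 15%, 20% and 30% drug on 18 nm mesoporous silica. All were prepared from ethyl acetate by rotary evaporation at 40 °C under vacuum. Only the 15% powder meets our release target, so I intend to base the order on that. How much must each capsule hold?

Sizing from these data could commit you to twice the powder you need. Before excipients, your dose requires 667 mg at 15% loading, but only 333 mg at 30%. Your apparent loading limit may come from cool evaporation, which leaves crystals and slows release. Hot solvent probably keeps fenofibrate in solution while it enters the pores.

Before ordering, remake the 20% and 30% powders. Turn the flask at about 50 rpm, vented to the atmosphere, and let the ethyl acetate boil away at 77 °C. Simply warming the bath under vacuum leaves the boiling point low. Once the visible liquid is gone, pump below 10 mbar for 30 minutes and check residual solvent.

Run two-hour non-sink dissolution, calorimetry and X-ray diffraction before and after storage. Loadings of 20–30% are realistic for your pores, whereas about 35% risks recrystallization. Experience is limited to one silica at bench scale, so let your own checks decide. Divide 100 mg by the highest drug fraction that passes, add excipients, and choose the shell from the blend's tapped density.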